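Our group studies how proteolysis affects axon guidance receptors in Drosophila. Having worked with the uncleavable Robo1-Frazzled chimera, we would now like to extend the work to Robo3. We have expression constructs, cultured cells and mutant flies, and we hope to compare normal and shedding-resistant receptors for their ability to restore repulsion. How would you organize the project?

Begin by determining where Robo3 itself is cleaved, for example by mass spectrometry of its fragment. Borrowing Robo1's Frazzled FNIII replacement fails twice in cell culture: cleavage continues, and detectable binding to RPTP69d, which elevates surface Robo3, disappears. Poor repulsion could thus be wrongly blamed on blocked shedding.

Next, make small mutations around the site. Advance those with reduced cleavage and ectodomain release, intact Slit and RPTP69d binding, and a normal RPTP69d-driven increase in surface-to-total receptor. The evidence is thin and this redesign is unvalidated, so verify cleavage again in fly neurons.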